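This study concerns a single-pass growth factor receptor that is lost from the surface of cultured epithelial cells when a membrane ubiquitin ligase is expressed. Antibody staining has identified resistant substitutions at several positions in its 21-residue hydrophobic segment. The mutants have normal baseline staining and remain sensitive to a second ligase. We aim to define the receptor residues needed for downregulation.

The primary analysis will test whether the native segment is needed at all. Resistant substitutions cannot settle this, however well validated, because an introduced residue may disrupt an otherwise permissive helix.

1. We will replace the entire segment with 21 valines, preserving the boundary anchors, juxtamembrane regions and cytoplasmic lysines. Surface expression must be comparable to wild type. Failure to assemble or reach the surface will make the test uninformative.

2. We will calculate susceptibility as 1 − (log P − log B)/(log M − log B). P is geometric mean staining with ligase, M is that without ligase, and B is that of receptor-negative cells. Wild type and a resistant tail truncation will serve as references.

3. Retained susceptibility will mean that the replaced side chains are dispensable and the point mutants probably interfere. Native valines will then be checked with polyleucine. Lost susceptibility will support a sequence requirement, particularly if the second ligase remains effective.

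4. In either case, we will scan several residues beyond each membrane boundary, since a determinant may lie outside the helix.

5. Transmembrane positions will be judged on nonpolar and weakly polar substitutions. A candidate recognition site should be impaired by nearly all of them, with further effects three, four and seven residues away. Scattered hits that depend on the incoming residue will suggest interference.

6. If the polyvaline receptor is resistant, we will restore candidate residues to it, allowing that a single residue may recover only a small fraction of downregulation.

Pending the replacement result, reports will describe the substitutions only as incompatible with downregulation. Evidence for interference is narrow and rests on overexpressed ligases, so we will not presume either outcome. We will make no claim of direct contact, and these assays will not distinguish failed binding from failure to encounter the ligase.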